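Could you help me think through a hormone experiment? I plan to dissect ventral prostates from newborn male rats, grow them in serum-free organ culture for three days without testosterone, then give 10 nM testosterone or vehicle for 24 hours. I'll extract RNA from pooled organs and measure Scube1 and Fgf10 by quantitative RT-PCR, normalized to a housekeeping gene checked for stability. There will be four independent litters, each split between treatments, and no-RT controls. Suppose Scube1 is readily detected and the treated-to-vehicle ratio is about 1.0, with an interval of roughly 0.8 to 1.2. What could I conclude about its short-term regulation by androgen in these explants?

Let's first ask whether the hormone could run out or arrive too late. Assuming about 1 ml of medium, we supply 10 pmol of testosterone, against roughly femtomoles of receptor in a few tiny organs. Receptor affinity is around a nanomolar or better, and the prostate converts testosterone to the more potent dihydrotestosterone, so even substantial metabolism should leave good occupancy. Diffusion across half a millimetre takes roughly minutes to an hour, leaving most of the day for a response.

Next we ask whether the tissue can still respond differently in the two arms. Endogenous androgen should wash out or be metabolised over hours, against our three days of withdrawal. Receptor levels may fall, but neonatal prostate explants retain androgen responsiveness, so complete loss is unlikely. Fgf10 is an uncertain positive control, however, and a flat result for it would not mean the treatment failed. Measuring an established target such as Nkx3-1 in the same RNA would be a useful confirmation.

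We can therefore conclude that 10 nM testosterone has no substantial effect on whole-organ Scube1 mRNA at 24 hours in these explants. The interval argues against changes much beyond 20% in either direction, making this an informative negative result. It does not exclude a brief earlier pulse, a change in a small cell population, or later effects as androgen drives growth.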